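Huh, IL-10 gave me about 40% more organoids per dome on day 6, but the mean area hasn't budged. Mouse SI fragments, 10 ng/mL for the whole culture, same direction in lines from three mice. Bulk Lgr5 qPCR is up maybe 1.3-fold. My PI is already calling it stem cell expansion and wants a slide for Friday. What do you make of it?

The effect looks real, but what you've shown is increased organoid formation. More organoids of the same size could simply mean that more fragments survive plating, which is my best bet. IL-10 given straight after disruption can help injured fragments establish, and yours was there from the start. Stem cell expansion is plausible for IL-10, but 1.3-fold in bulk Lgr5 is within ordinary qPCR variation.

I'd separate the possibilities like this:

- For early survival, compare IL-10 on days 0 to 2, days 2 to 6 and throughout. Add an arm starting 90 minutes after disruption, since the benefit may be gone by then, though the exact window is uncertain. If the early pulse gives the whole effect, or the delay removes it, that favours better establishment.
- For stem cell activity, treat established organoids, dissociate, and replate equal numbers of live single cells without IL-10. More secondary organoids would support your PI's reading.
- To exclude uneven seeding, split one fragment suspension between conditions and normalise to day 0 counts, though three concordant lines make this less likely.

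Before Friday, run Olfm4 and Ascl2 on your existing cDNA and check any early images for when the gap appears. Plot the size distribution too, since extra small organoids can hide growth in the mean.

I'd title the slide "IL-10 from plating increases organoid yield by about 40%" and show paired counts for each mouse beside area and Lgr5. Stem cell expansion can go on it as the hypothesis, with delayed dosing and replating as the next tests.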